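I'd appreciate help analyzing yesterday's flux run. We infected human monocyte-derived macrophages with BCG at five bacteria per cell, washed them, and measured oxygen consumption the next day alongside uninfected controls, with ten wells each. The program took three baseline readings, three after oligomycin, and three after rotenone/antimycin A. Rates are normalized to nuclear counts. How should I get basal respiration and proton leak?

You can use the ordinary subtraction within each well. It becomes unreliable in heavily infected macrophages when FCCP precedes rotenone/antimycin A, since that sequence can inflate the final rate and make separate wells without FCCP necessary. Your program went straight from oligomycin to the respiratory inhibitors, so each well already supplies a suitable background.

1. Look through the raw traces for failed injections or unstable baselines.
2. Take each well's lowest reading after rotenone/antimycin A as its non-mitochondrial rate.
3. Subtract this from the third baseline reading to obtain basal respiration.
4. Subtract it from the lowest oligomycin reading to obtain proton leak. The difference between basal respiration and leak is ATP-linked respiration.
5. Average the wells within each condition, and compare infected with uninfected cells within each donor as you collect repeats.

The infected wells may have a higher background than the controls. Infection alone can cause that, and subtracting each well's own value accounts for it. Yesterday's plate is ready to analyze as it stands.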